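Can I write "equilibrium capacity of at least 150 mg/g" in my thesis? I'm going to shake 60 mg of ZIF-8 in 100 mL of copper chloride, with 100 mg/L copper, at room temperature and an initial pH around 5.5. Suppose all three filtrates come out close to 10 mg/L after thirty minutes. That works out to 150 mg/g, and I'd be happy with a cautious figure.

The words "at least" could have the error pointing the wrong way. ZIF-8 doesn't stay intact in copper solution, and its uptake can peak and then drop. With your recipe, a thirty-minute result can sit some 20–30% above equilibrium, even with matching filtrates. Nobody has pinned down why, and the picture is mixed from lab to lab, so see what your batch does.

Run triplicates beside a bottle with no ZIF-8. Take pH readings and small, immediately filtered samples at roughly 10, 20, 30, 75 and 120 minutes, then at 24 hours. If copper comes back up by more than your replicates differ, put a late sample through a tighter filter. If it still reads high, that points to release. In that case don't trust a pseudo-second-order fit, which can only describe uptake that rises.

Once the concentration holds at some value C, your capacity in mg/g is (100 − C) × 0.100/0.060. Put that number in the thesis, and describe any higher early value as transient.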